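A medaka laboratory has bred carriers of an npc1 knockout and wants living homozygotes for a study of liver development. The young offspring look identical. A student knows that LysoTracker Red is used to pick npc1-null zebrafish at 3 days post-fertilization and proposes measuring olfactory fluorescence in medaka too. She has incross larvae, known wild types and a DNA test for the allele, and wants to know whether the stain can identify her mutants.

**1. Which property of the zebrafish mutants should she look for in medaka?**

She should look for prolonged dye retention. Directly after staining, zebrafish of all genotypes fluoresce almost equally, so choosing the brightest admits normal siblings. Over the following hours, sibling olfactory placodes dim while mutant ones stay lit, presumably because their lysosomal compartment is enlarged.

**2. What procedure should she start from?**

Zebrafish are stained in 1 µM LysoTracker Red for an hour, rinsed three times, and left for about two hours in dye-free water, in darkness at 28.5°C. That wait creates the contrast, and extra quick rinses cannot substitute for it. When wild types treated identically have faded, larvae with strongly fluorescent placodes are kept.

**3. How can she tell whether it works in her species?**

The zebrafish evidence is narrow and does not establish an age or interval for medaka. She should follow individuals through one, two and three hours of washout, then genotype them all. A useful interval gives a bright group that is almost entirely homozygous and includes enough of the available mutants.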